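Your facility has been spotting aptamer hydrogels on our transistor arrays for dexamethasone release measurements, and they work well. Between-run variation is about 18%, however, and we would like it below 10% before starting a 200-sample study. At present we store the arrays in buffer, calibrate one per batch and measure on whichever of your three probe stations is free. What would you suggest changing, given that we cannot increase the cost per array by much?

We would first give every array its own one-point calibration and run the study on a single probe station. Calibrating one array per batch leaves differences in gel volume, transistor gain and ageing uncorrected, and these changes cost mainly time.

- Read a blank and a mid-range dexamethasone standard on each array, using them to scale a full batch curve. Check that washing restores the baseline. If it does not, use separate spots for the standard, provided they can be wetted separately.
- Fix the bias, equilibration period and read time, and cover the array. If you need all three stations, compare them with a precision resistor and then the same array.
- Hold every run within about 1 °C of the calibration temperature. The signal comes from the aptamer changing shape, so a few degrees may shrink it, which a new blank cannot correct. This varies with sequence, so check one array 3 °C either side of your usual temperature and work where the response is strong and steady.
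- Standardise storage, since gels and channels can change in buffer. Start with sealed storage at 4 °C, use between two and seven days after spotting, and allow 30 minutes in fresh buffer at measurement temperature.
- Make standards in your release medium from single-use aliquots of one stock, with matched solvent content. Dilute samples into the steep part of the curve, because near saturation small current errors become large concentration errors.
- Average at least three spots per sample and, if there is room, let us add a scrambled DNA spot for drift subtraction.

To find the main source, measure one pooled sample on six arrays from one batch at all three stations, varying the order. Differences that follow the station point to electronics or temperature, while those that follow the array point to spotting or storage. Your existing data may already show a trend if plotted by station and array age.

Then test the revised procedure on about 15 arrays across three batches and three days. If variation remains above 10%, we should review spotting consistency. Duplicate independent runs are the fallback, and would bring 13% random variation to about 9%. During the study, randomise the time points across arrays and include the pooled sample in every run, so drift cannot masquerade as release kinetics.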